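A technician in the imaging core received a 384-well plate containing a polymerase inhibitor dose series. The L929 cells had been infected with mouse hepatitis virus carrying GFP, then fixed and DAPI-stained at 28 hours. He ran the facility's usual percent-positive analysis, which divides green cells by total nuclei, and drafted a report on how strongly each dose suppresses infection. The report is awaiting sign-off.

Add a syncytium measurement based only on DAPI, and present it with GFP area and nuclear count before signing off. This virus fuses cells and then kills them, and their GFP disappears rapidly. At 28 hours, attached but nonfluorescent syncytia may be contributing nuclei to the denominator while adding nothing to the infected count. That probably depresses the vehicle value most and understates inhibition.

Rerun segmentation with large nuclear clumps allowed. Link nuclei that lie close together, then set a minimum cluster size. Tune both cutoffs against syncytia picked out by eye, confirming that uninfected wells of matching density yield almost none. Record cluster area as well as number, because merging can reduce the count.

Replace percent positive with the percentage of nuclei belonging to either a GFP region or a cluster, with none counted twice. Inspect overlays across the doses to validate this score and learn how large the error was.

Reanalysis cannot restore cells that have floated away. For future plates, the submitting lab should run a time course and fix no later than the GFP peak.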